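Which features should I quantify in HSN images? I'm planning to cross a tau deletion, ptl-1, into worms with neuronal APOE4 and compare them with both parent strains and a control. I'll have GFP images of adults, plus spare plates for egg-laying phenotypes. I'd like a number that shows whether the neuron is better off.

These images capture an axon that almost always projects properly by L4 and then, in APOE4 adults, often acquires kinks or hooks between soma and vulva. The shapes resemble guidance errors, but they track internal hatching (bagging), and deleting ptl-1 partly suppresses both. The deletion alone also makes somas look large and dim without extra bagging, so skip soma size and brightness.

Sterilize all imaging groups with FUdR from mid-to-late L4. On adult day 3, photograph roughly 80–100 worms per genotype in strict side view and score them blind. Accept a right-angled pair of segments or one ventral segment. Count extra turns around 90°, atypical stretches around 45° and anterior hooks as abnormal, then run a chi-squared test.

Record blebbing, beading and missing processes or cells separately, since these track bagging too. Both APOE4 and the deletion dim GFP, so verify losses another way. DIC optics are worth trying first.

Leave your spare plates fertile and score bagging there. Use the abnormal fraction as your number if both assays rank all four strains alike.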